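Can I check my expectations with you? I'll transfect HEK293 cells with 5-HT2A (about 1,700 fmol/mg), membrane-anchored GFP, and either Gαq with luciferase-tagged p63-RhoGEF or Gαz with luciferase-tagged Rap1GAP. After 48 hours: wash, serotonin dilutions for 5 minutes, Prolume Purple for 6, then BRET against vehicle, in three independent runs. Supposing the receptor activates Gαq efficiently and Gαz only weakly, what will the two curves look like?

Your cells first spend two days in medium which, if it contains ordinary serum, may expose them to some serotonin. That could desensitise receptors or raise the baseline. To erase the response, though, it would have to remove most of a large receptor pool or survive the wash. At about 1,700 fmol/mg, a modest loss of sensitivity is much more likely, and dialysed serum would reduce it.

Once you add serotonin, receptors bind it and start loading G proteins with GTP within seconds. Active Gα draws its luciferase-tagged effector to the membrane, close to the GFP, so BRET rises. By the reading, the cells have had 11 minutes of agonist, and you might wonder whether the signal has passed. A calcium spike would have faded, but these sensors report active Gα, which is continually replenished while serotonin remains. Desensitisation would need to be nearly complete to flatten the curves, which is unlikely with this much receptor and overexpressed G protein.

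Gαz also hydrolyses GTP slowly, so even infrequent activation can build up a measurable pool during that wait. This helps you detect weak coupling and may make it look somewhat stronger than it is. It would have to offset the whole coupling difference to reverse the potency order, which I wouldn't expect given efficient Gαq activation and its likely receptor reserve.

I would expect two rising, saturating curves against log serotonin concentration. Gαq should give a robust response with the lower EC50, roughly in the low nanomolar range. Gαz should lie to the right, probably with a smaller rise over vehicle. Because the two sensors have different dynamic ranges, their plateau heights won't give you a ratio of coupling efficiencies, and normalising each to its own maximum will leave mainly the rightward shift of Gαz visible.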